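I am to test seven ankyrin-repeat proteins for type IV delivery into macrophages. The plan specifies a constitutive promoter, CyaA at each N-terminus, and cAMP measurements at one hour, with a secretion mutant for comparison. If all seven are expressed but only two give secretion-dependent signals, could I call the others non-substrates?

I would be judging each protein from one placement of a large addition. Such additions can upset folding or binding without reducing abundance. Sensor builders meet this when fluorescent proteins inserted into promising loops work worse than ones on the ends, probably because the insertions impede the protein's folding or movement.

CyaA could likewise be hindering any of my five negatives, so I might undercount. The two positives would stand, but wouldn't vouch for their relatives.

Proteins sharing a domain can prefer opposite orientations, and some need C-terminal CyaA for efficient delivery even though secretion signals usually sit there. I would have to write "inconclusive". I'll make both fusions for all seven now, and test each in both strains against reporter-only background.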